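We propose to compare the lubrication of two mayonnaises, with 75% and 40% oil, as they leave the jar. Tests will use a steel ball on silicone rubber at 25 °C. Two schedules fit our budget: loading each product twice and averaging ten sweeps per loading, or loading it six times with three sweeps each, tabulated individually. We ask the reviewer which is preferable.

The schedules differ in how much of the data comes from previously rubbed material. That matters wherever a fragile structure fails to recover between measurements, because the average then increasingly reflects the damage.

Cheese spreads lose friction over successive sweeps, by amounts that vary with recipe, probably as droplets merge into a film. Mayonnaise is also an emulsion, so I suspect, without knowing, that ten-sweep averages would understate its friction and misrepresent the effect of oil content.

Take the second schedule. Use the six fresh first sweeps, with no prior running-in, for each representative curve. Average sweeps two and three separately to assess shear stability. If friction falls, repeat the sequence with a stable Newtonian oil on fresh rubber, which should reveal whether the surfaces are responsible, and examine the mayonnaise microscopically before and after sliding for merged droplets.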